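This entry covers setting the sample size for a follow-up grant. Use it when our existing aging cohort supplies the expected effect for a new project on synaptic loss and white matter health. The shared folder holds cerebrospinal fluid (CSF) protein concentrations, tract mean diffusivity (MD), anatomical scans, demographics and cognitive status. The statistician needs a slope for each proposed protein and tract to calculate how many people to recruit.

Ventricle size can influence both measurements, because larger ventricles may dilute CSF proteins and raise MD through fluid in the voxels. The resulting slope can exaggerate the biology and lead you to recruit too few people.

1. Segment ventricular and intracranial volumes. An anisotropy threshold and a white matter volume covariate are no substitute, since the bias can survive both.
2. Regress the first volume on the second and save the standardized residual, V. This separates enlargement from simply having a large head.
3. Fit MD ~ protein + age + sex + other covariates, then add V without changing the rows. Do this for every protein and tract, because their sensitivity may differ.
4. Record both slopes with confidence intervals, and calculate 1 − (slope with V/slope without V). A lost significant result alone may only mean poorer precision.
5. Repeat without cognitively impaired participants to see whether they drive the estimate.
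6. Send both slopes, and power on the adjusted one if the grant claims an association independent of ventricular size.

Support for this check is limited. Enlargement also reflects true degeneration, so the adjusted slope may understate the biology.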